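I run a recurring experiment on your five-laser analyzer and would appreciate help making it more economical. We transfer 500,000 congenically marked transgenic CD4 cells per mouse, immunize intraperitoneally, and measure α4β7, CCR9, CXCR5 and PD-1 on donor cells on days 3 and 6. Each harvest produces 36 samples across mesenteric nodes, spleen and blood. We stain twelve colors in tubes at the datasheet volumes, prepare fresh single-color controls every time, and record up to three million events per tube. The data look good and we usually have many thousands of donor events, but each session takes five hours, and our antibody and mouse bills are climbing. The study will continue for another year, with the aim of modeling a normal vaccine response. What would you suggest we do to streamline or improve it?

I would start by transferring far fewer cells. Even at 10% engraftment, 500,000 gives you about 50,000 precursors, against tens to hundreds for a typical natural specificity. That excess can alter the response, so good plots may still misrepresent vaccination. With OT-II and i.p. ovalbumin plus poly(I:C), even 50,000 cells can inflate the day 3 α4β7+ fraction in mesenteric nodes. The bias fades by day 5, and early CXCR5 frequency is little affected. Your system may differ, so pilot 5,000 and 50,000 against your current dose, with three or four mice per group at each time point. Compare day 3 nodes in particular, since day 6 could miss the bias. Lower doses also need far fewer donor mice.

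The cost is scarce events on day 3, especially in blood, where a 5,000-cell transfer leaves too few to phenotype. You may need magnetic enrichment on the congenic marker for tissues, or 50,000 cells as a compromise. If you compromise, keep a low-dose node control and report any dose dependence in early α4β7. Use the same dose for days you intend to compare, and keep a 500,000 group for a run or two to connect with your existing data. Confirming the main result on endogenous cells with a tetramer would strengthen it further.

Next, titrate each antibody over five or six twofold dilutions, using activated cells at your usual cell number. Many work at a quarter of the datasheet amount or less. Stain two to three million cells in 50 µl in 96-well plates with a master mix, scaling up for rare donors, and drop any colors you never analyze.

Make single-color controls on beads, keeping cells for the viability dye. With standardized settings and passing daily QC, you can reuse compensation and check it against a reference sample each session. Remake controls monthly, after servicing, or when a tandem lot changes.

For acquisition, stop on about 1,000 to 2,000 donor events, with a time limit as a backstop. A thousand gives roughly three percentage points of uncertainty either way, usually less than the variation between mice. You can confirm this today by downsampling existing files. That saves time at your present dose, while enrichment will matter more at lower ones. Add counting beads for absolute numbers, and drop day 3 blood if it has never changed a conclusion.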